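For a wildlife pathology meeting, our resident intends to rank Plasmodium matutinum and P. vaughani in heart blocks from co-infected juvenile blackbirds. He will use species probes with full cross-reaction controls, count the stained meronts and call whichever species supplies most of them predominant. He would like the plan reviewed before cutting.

The larger count may belong to the rarer species. Despite clean controls, this pair can miss blackbird meronts that a genus probe reveals, and why remains uncertain.

He should bracket each heart's species sections with genus sections, then compare A + B, the species sum, with their mean, G, in matched fields. A persistent gap beyond genus scatter warrants reporting 1 − (A + B)/G unassigned and the first species' share between A/G and 1 − B/G. That is a reasonable first response, assuming near-total genus detection, though not validated in tissue. He should then claim predominance only for lower limits clearly above half.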